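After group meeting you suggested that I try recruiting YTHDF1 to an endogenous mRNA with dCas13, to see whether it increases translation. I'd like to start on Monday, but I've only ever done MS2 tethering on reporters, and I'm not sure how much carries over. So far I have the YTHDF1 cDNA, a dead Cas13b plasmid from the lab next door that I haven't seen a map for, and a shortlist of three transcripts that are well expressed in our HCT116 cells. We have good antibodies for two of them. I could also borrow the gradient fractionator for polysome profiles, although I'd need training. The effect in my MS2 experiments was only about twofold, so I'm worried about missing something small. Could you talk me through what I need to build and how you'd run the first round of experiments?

Start by testing the dCas13 fusion on your reporter, then move to the two transcripts with good antibodies. Your MS2 controls and readouts carry over, but each guide recruits just one fusion where an MS2 array recruits many, so the effect may well be under twofold.

On Monday, send the borrowed plasmid for whole-plasmid sequencing. Check the orthologue, the inactivating mutations in both HEPN domains and the localisation signal. You want a nuclear export signal, and ideally PspCas13b. Then build the following:

- Fuse YTHDF1's N-terminal region, roughly the first 350 residues, to the C terminus of tagged dCas13b through a flexible linker. Omitting the YTH domain stops it following m6A to other transcripts.
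- Make a matched dCas13b-only or GFP fusion control, since binding alone can alter expression.
- Clone three or four guides per target, including the reporter, plus two non-targeting guides. Use 30-nucleotide antisense spacers followed by the matching direct repeat. Target the 3′ UTR, where you won't obstruct ribosomes.
- Express the guides from a U1 cassette so that they are capped and exported. U6 guides stay mostly nuclear even when the protein is cytoplasmic, which could shrink an already small effect. Use the roughly 400 bp human U1 promoter, start the transcript with A, replace the entire snRNA body with the guide, and keep the native downstream region and 3′ box.

For the pilot, try 300 ng fusion, 200 ng guide and 10 to 20 ng reporter per well of a 24-well plate, with a normalising luciferase. Run MS2 tethering of the same fragment alongside as your positive control. U1's benefit for YTHDF1 tethering is uncertain, so include U6 versions of the reporter and non-targeting guides. Read at 48 hours and check the fusion by western blot.

For the endogenous targets, compare both proteins with every guide in at least three independent transfections. Measure protein by fluorescent western within the linear range and mRNA by qPCR, at 48 and 72 hours. Prioritise the shorter-lived protein, and sort transfected cells if efficiency is below about 70%. I'd believe a rise in protein per mRNA seen with two guides and only with the YTHDF1 fusion.

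If nothing moves, check binding by RIP-qPCR. Poor binding calls for new guides, while good binding calls for pooling guides or moving nearer the stop codon. Save polysome profiling for confirming a hit, as small shifts are hard to resolve.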